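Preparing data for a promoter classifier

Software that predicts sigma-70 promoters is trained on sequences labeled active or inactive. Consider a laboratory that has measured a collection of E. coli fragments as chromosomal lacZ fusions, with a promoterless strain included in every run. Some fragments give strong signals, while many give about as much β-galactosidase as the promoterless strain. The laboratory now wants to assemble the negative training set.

A negative label requires a comparison with the fragment's own background. Cloned DNA can alter read-through, junction sequences or message stability, so that background may lie below the promoterless reading. A functioning weak promoter can make up the difference exactly, even in very precise measurements. Labeling all such fragments inactive risks teaching the software to reject real weak promoters.

Assign labels as follows.

1. Mark fragments near the control as unresolved, and withhold them from training.
2. For each one you need, disable all candidate reporter-facing −10 elements with one substitution apiece, such as thymine to adenine at −7. Retain the original length and junctions.
3. Grow both versions side by side and calculate the intact mean minus the mutant mean.
4. Label reproducibly positive differences as active. Record the others as having no detected activity from the tested elements, and use them only as provisional negatives.

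Background shifts of a few Miller units can matter here. Evidence on their usual size and direction is thin, so measure each fragment's baseline instead of applying a common correction.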